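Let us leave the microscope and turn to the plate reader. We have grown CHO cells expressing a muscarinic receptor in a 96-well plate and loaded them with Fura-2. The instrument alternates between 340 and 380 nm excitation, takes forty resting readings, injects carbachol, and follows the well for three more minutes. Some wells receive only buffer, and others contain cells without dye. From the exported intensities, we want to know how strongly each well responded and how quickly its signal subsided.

The two Fura-2 signals can fade at different rates, whether a camera or a plate reader collects the light. Division cancels only the loss they share, leaving a resting ratio that follows exp[−(k340 − k380)t]. If you let the software subtract a fixed starting value, that trend stays in your answer. A sinking ratio makes responses look smaller and briefer, and a climbing one makes them look larger and longer.

So begin by subtracting the dye-free readings at each wavelength, and form the 340/380 ratio, R. The reader has already averaged over many cells, so you can work well by well.

Now comes the decisive part. Fit D(t) = a·exp(−bt) to the forty readings before injection, letting b be positive or negative. Keep the last readings out of this fit. Carbachol is still in the well, calcium may still be raised, and you would be treating a real response as fading.

Extend the curve through the whole run and calculate Rc(t) = R(t)·D(0)/D(t). We divide because fading multiplies the signal. After that, average the corrected resting readings, dropping any beyond two standard deviations, and subtract this baseline.

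Take the peak A at time tp and fit the descent with A·exp[−(t − tp)/τ]. This gives a rate constant of 1/τ and an initial recovery rate of A/τ. Examine the residuals. A plateau may call for an added constant, but that constant cannot do the job of the correction.

Your buffer wells test the extrapolation, since they should stay level to the end when treated the same way. Also move b across its uncertainty range and watch how A and τ change, and be suspicious of slow decays in dim or weakly responding wells.

You may omit the correction if the drift projected over the run is trivial beside your weakest response. Do not rely on it where the resting stretch is very short or shows spontaneous activity.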